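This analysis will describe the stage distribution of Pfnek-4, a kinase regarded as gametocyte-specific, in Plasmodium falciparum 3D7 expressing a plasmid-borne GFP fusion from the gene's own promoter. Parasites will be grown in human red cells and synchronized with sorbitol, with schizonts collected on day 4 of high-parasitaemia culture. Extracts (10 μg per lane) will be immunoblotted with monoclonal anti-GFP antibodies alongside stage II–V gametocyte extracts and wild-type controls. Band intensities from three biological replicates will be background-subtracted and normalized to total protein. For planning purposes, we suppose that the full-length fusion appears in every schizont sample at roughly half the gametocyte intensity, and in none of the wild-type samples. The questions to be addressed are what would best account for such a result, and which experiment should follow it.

The first thing to weigh is gametocyte carry-over, since crowded cultures encourage gametocyte production and sorbitol does not reliably remove them. With 10 µg in each lane, however, a half-strength band would require about 5 µg of the schizont extract to come from gametocytes like those in your reference. Schizonts and gametocytes contain broadly comparable amounts of protein, so that means something approaching half the cells, which would be obvious on a smear. A more plausible contamination of roughly 1–5% would give 1–5% of the reference signal, ten to fifty times too little. Young gametocytes are harder to recognize, but they would need at least tenfold more fusion per unit protein than stages II–V to close that gap.

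Saturation could narrow the apparent difference if the gametocyte band were overexposed. It would take about tenfold compression to rescue the contamination explanation, which is unlikely with a reasonable exposure and is easily checked by diluting that extract.

The plasmid matters more for interpretation, because multiple copies outside the normal chromatin setting can raise or broaden expression. A blot cannot distinguish every schizont expressing at half the gametocyte level from, say, a fifth expressing at two and a half times that level. Given the kinase's association with gametocytes and your high-parasitaemia conditions, a subset is the more attractive explanation.

I would read the result as real expression of the fusion in schizonts, most plausibly those committed to producing gametocytes, although the blot alone does not establish commitment. Follow it with live fluorescence microscopy using a DNA stain, scoring GFP in clearly multinucleate cells, with Pfs16 staining of a fixed sample to identify young gametocytes. If a subset is positive, sort positive and negative schizonts and compare their gametocyte yields after reinvasion. Tagging the endogenous locus would then confirm that the native protein follows the same pattern.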